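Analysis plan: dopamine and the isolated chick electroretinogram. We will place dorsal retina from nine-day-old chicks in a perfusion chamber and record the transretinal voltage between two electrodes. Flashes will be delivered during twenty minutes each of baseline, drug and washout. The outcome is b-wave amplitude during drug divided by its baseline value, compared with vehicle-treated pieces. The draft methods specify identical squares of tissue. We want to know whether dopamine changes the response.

**Preparation requirement.** Rounded pieces will replace the squares. Corners in chick retina tend to provoke spreading depression, which can depress the whole sample within minutes. A wave after baseline would mimic drug inhibition, and recovery from an earlier wave would mimic enhancement. Dividing by baseline corrects neither.

We will isolate retina in oxygenated, high-magnesium Ringer and cut about 2–3 mm from tissue that has never folded. Every corner will be rounded before transfer, forceps damage will be trimmed smoothly, and orientation will be sketched without notching. Where folds limit the area, we will use a smaller piece and a smaller chamber aperture.

**Inclusion.** Flash responses must be stable before treatment is assigned. We will monitor each piece under infrared for an advancing milky front and log its time and origin. Affected pieces will be excluded from the primary estimate and reported by group, since treatment might influence waves.

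**Limitation.** Support for rounding is practical experience from multielectrode recordings, and its independent contribution is unknown. Vehicle recordings will show whether our preparations remain stable for the full hour.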